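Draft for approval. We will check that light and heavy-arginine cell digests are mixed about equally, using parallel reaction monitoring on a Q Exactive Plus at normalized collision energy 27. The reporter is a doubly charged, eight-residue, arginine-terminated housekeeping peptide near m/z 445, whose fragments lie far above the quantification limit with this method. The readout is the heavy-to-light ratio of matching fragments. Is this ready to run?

Comments. The draft adopts a strong setting without trying a weaker one, which can sacrifice yield when side processes take over. Bacteria pushed to make a fluorescent protein, for example, can leave most of it without pigment, probably because supply lags.

Some loss is likely here. Such peptides usually give most signal at a direct energy of 10-12, the bottom of the range and about half the converted default, probably because fewer fragments are destroyed. But both isotopic forms fragment alike, so the loss cancels in their ratio, and there is signal to spare. Tuning could not change the answer, so proceed.

1. Acquire both forms at normalized energy 27.
2. Integrate the same y ions for each.
3. Divide heavy area by light area and report the ratio.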